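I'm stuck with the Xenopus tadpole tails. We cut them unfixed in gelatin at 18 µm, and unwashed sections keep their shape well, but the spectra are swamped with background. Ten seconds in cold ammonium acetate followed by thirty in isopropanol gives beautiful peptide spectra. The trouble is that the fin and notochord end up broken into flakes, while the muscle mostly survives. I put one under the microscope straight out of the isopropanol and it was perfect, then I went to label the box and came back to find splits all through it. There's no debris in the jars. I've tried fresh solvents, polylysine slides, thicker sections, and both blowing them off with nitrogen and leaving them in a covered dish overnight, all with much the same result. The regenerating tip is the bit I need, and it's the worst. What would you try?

I'd try critical point drying straight from the alcohol. A section that is perfect while wet and splits on the bench is almost certainly breaking as it dries. Surface tension pulls apart the watery fin and vacuolated notochord while dense muscle holds, and changing the evaporation speed doesn't remove that force.

Keep your wash, add two 30 second changes of dry isopropanol or ethanol, and carry the slides submerged to your electron microscopy unit's dryer. Check beforehand that they fit, and load them under solvent so they never dry. Start with about 10 to 15 gentle liquid CO2 exchanges at 10 °C, heat to 35 to 40 °C at roughly 80 to 100 bar, and vent over at least 20 minutes. Any alcohol smell on opening means you need more exchanges. CO2 removes some more lipid, which should help, but check your peptides survive the longer soak.

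A second possibility is that the gelatin shrinks and tears the fin with it, especially if the cracks run in from the border. In that case, use about 5% gelatin or try 2% carboxymethylcellulose. Leftover water would worsen either problem, and the extra alcohol changes deal with that.

To tell them apart, watch one section dry under the microscope. Splits appearing within the tissue as the liquid recedes point to surface tension. Then compare neighbouring air dried and critical point dried sections, photographing them wet, dry and after matrix. Practise on uninjured tails, and spray light, fairly dry passes, since rewetting can undo the gain.

If you can't get a dryer, exchange into tert-butanol at about 30 °C, freeze it on the slide and sublime it under vacuum. Two brief changes of hexamethyldisilazane followed by drying in a fume hood are simpler still, but check for added background. If the tip still breaks, mount it on conductive cryosectioning tape to hold the pieces in register.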